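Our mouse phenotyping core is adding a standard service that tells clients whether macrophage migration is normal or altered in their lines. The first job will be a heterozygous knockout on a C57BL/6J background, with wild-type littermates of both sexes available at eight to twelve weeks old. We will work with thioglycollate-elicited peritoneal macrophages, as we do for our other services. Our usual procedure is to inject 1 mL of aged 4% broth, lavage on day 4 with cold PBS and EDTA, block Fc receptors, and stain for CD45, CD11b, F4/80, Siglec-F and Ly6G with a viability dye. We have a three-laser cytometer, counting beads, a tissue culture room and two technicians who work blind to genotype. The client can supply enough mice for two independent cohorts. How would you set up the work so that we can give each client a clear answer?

Your usual procedure will give a sound count of elicited macrophages, but that count is an uncertain guide to migration. By day 4 it reflects monocyte supply, entry, differentiation, survival and departure. A line with fewer circulating monocytes could look defective while moving normally, and a line with slower recruitment could have caught up. The risk is that you give a confident verdict on something you have measured only indirectly.

Most of the other hazards are already covered. Siglec-F and Ly6G exclude the eosinophils and neutrophils that would distort a crude count, beads give absolute numbers, and littermates with blinded handling control background and bias. Broth variation should cancel when genotypes are injected together from your aged stock. Elicited cells are admittedly selected for having reached the peritoneum, which limits how widely you can generalize, but they are plentiful and can be tested directly.

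A further difficulty lies in the word "normal". A heterozygote may well have a modest effect, and a nonsignificant difference between variable mice would not exclude one. I cannot fix the sample size without your variance, although eight to ten mice per genotype in each cohort, balanced by sex, is a reasonable start.

Keep your harvest and panel, report the counts as day 4 accumulation, and base the migration verdict on an added transwell assay. Load equal numbers of viable macrophages from each mouse onto 5 or 8 µm inserts, with and without C5a below, and count nuclei on the underside after about four hours, accepting runs only when wild-type cells clearly respond. Analyze mice as the replicates, allowing for sex and cohort, and agree on a margin beforehand, such as 25%. Call chemotaxis to C5a normal if the genotype ratio's confidence interval lies within that margin, otherwise altered if it excludes no change and both cohorts agree, and inconclusive in the remaining cases.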